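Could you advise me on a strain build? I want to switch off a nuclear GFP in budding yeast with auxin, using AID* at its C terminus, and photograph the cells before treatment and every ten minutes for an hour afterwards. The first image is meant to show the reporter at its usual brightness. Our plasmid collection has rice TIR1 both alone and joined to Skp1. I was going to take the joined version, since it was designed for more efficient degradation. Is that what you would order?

Test both first. The Skp1 fusion is slower with this reporter: nuclear GFP takes about two hours to clear, against 20 minutes with plain TIR1. However, plain TIR1 removes roughly 30% without auxin, a loss the fusion avoids.

Compare the receptors alongside receptor-free tagged cells and cells with degron-free GFP. Measure starting brightness, then give all four auxin and follow the decline. Choose plain TIR1 unless its baseline loss spoils your first image. If it does, choose the fusion, provided it preserves brightness and you can image beyond one hour.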